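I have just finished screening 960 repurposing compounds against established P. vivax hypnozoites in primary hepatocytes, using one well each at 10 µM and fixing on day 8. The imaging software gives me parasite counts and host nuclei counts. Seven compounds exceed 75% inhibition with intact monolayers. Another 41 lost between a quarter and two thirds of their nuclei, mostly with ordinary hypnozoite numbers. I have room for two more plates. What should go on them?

Run the seven hits, and also all 41 toxic compounds at 1 and 0.1 µM. A hypnozoite leaves your count only once it is cleared, which appears to require a healthy hepatocyte. Counts can therefore fall with dose and climb back as toxicity begins, so a selective compound may look inactive at 10 µM. Treat any well with about 20% or greater nuclei loss as unresolved, whatever its parasite count. Pursue compounds that reproducibly reduce hypnozoites while sparing nuclei. Expect most to prove nonselective; how many this rescues is unknown.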